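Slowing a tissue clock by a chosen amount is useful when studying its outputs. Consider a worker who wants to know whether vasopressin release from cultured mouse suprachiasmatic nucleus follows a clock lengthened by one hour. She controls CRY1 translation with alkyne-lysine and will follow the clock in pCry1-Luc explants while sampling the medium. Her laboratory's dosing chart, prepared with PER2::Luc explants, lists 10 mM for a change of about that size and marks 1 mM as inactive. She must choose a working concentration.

Most workers would read 10 mM off the chart. In these explants, that choice could give nearly twice the intended lengthening, along with a weakened rhythm. The better candidate is the dose marked inactive.

A reporter can be a working part of the clock it measures. In PER2::Luc tissue, a binding partner of CRY1 has been replaced by a fusion protein, and added CRY1 lengthens the period less than in pCry1-Luc tissue, where PER2 is unmodified. Similar resting periods give no assurance of similar sensitivity.

Begin, therefore, by identifying which line alters the induced protein or its partners. Then convert the chart by adding a provisional 0.7–1 h at doses from 1 to 10 mM. The bottom of that range now lies close to the one-hour target, and the top lies near two hours. Addition matters because no multiplier can recover a response from a zero entry. A chart converted in the opposite direction needs lower values.

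Next, plan groups at vehicle, 1, 5 and 10 mM. For two primary comparisons with vehicle at 80% power, use n ≈ 19 × (SD/effect)² + 1. Discounting the low-dose effect to 0.6 h and assuming an SD of 0.5 h gives 15 explants per group. Prepare about 25% extra at 10 mM, where damping can leave no measurable period, and report those lost.

The conversion has limited support, and differences between the lines other than the fusion may contribute. Refine the effect and SD by first running both lines with a single virus preparation. Other tissues or manipulations need their own calibration.

Before interpreting secretion, confirm that the longer period holds across several cycles, disappears after washout and is shared by a second signal, such as calcium, in the same explants.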